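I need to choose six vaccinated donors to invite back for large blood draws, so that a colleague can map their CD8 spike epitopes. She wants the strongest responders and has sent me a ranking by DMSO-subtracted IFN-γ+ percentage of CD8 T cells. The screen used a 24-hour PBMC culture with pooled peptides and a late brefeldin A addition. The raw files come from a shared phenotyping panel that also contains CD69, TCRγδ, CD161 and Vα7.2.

Before anyone gets an invitation, I need to know which cells earned them their rank. In a culture this long, specific T cells release IFN-γ that draws MAIT, γδ and NK cells into making it too, often as the majority of producers. These bystanders offer no spike epitopes to map. Their activation follows the peptide response and includes CD69, so DMSO correction and CD69 gating both leave them counted.

With f as the MAIT fraction of the CD8 gate, apparent response = (1 − f) × conventional response + f × MAIT response. Hypothetically, a donor with a true 0.1%, 8% MAIT cells and a tenth of those responding scores about 0.9%. That beats a better candidate with a true 0.5% and hardly any MAIT cells.

I will regate live CD3+ singlets, drop TCRγδ+ and Vα7.2+CD161-high events, and measure IFN-γ among the CD8 cells left. After subtracting DMSO treated identically, I will rank everyone again. If a candidate's MAIT population shrinks with peptide, suggesting marker loss, I will retest them at eight hours before booking the draw.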